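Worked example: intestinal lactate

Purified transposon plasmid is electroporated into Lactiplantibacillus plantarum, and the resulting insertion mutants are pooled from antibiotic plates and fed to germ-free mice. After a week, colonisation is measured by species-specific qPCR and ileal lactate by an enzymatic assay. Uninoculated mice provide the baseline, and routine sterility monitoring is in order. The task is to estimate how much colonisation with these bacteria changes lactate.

Compare lactate directly between colonised and uninoculated mice, accounting for cage, and report the difference with a confidence interval and the bacterial load. Additional purity testing is needed when a library is made by conjugation, because the live E. coli donor can survive selection, enter the animals and alter lactate while escaping recipient-specific qPCR. Here the plasmid was delivered as purified DNA by electroporation, so no donor cells were involved. The standard controls suffice, and the difference can be assigned to the L. plantarum pool.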